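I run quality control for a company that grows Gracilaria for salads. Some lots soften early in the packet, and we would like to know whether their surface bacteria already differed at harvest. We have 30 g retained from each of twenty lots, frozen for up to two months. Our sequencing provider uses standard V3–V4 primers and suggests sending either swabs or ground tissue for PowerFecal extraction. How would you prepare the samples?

Your reads will be copied from whatever 16S genes reach the tube, and Gracilaria's chloroplasts have their own. Grinding releases these along with PCR inhibitors, and even swabbing tears surface cells. Your best move is to lift the bacteria off whole before extracting anything, which works on frozen material too.

1. Thaw the samples, trim away holdfasts and growing tips, and cut 1.5–5 g into even lengths.
2. Submerge them in sterile phosphate-buffered saline with 1% BFR Peroxyvir. Its detergents and enzymes loosen biofilm that saline mostly leaves attached. Test any substitute first, because DNA from burst bacteria will be poured away.
3. Shake for two hours at 180 rpm and 25 °C.
4. Spin for 15 minutes at 300 × g and move the liquid to a new tube, leaving the algal fragments.
5. Spin that liquid for 10 minutes at 10,000 × g and 4 °C, and keep the pellet.
6. Extract with a bead-free kit such as GeneJET Genomic. PowerFecal tends to bring more chloroplast DNA and less repeatable profiles.
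7. Run PCR on neat, tenfold-diluted and hundredfold-diluted extract. If only the dilutions amplify, purify further, however good the yield looks.
8. Submit reagent blanks too, since contaminants loom large in small amounts of DNA.

This approach has been checked on only a few seaweeds, so first try it beside swabbing on triplicate pieces of spare stock. Compare bacterial read counts, the share of taxa found in all three replicates, and the chloroplast fraction, f. If the alga's own fluorescence allows, use SYTO9 staining before and after washing to see whether cells came off.

Red algae can still lose over a third of their reads to chloroplasts. Order your desired bacterial reads divided by (1 − f), so a target of 30,000 at f = 0.4 requires 50,000. Finally, treat every lot identically, because the recovery method shifts apparent abundances.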